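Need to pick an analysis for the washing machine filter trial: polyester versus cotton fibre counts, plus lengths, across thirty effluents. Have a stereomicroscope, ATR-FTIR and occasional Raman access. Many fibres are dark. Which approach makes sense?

I'd count and measure under the stereomicroscope, classify by appearance in polarised light, and check a subset by ATR-FTIR. Cotton and polyester look different enough that you don't need a spectrum of every fibre. Raman is a poor routine choice here because dark dyes often fluoresce, swamp the polymer bands or make fibres burn.

Record each effluent's total volume, stir well and filter aliquots onto white membranes with pores of about 5 µm. Try 10, 50 and 200 mL first, aiming for 100–300 well-separated fibres, then run duplicates. Photograph the whole filter with a scale and trace lengths in ImageJ, using a fixed lower cutoff such as 100 µm. Include a blank with each batch and an empty wash between trials to measure carryover.

Cotton is a flattened, twisted ribbon, while polyester is usually a smooth, uniform rod. Learn both from the fabrics you're washing. For classification, transfer a random 100 or so fibres per sample to a slide in glycerol and use top magnification with transmitted light and two crossed polarising sheets. Shape still works when dye hides the polarisation colours. If you can't resolve the twists, borrow a compound microscope at 100–200×. Keep an uncertain category, and blind the sample labels.

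Check 50–100 fibres across the trial by ATR, taking them from both classes before any glycerol mounting. Polyester has a strong band near 1715 cm⁻¹, and cotton has broad ones near 3330 and 1030 cm⁻¹. Thin single fibres give weak spectra, so save Raman for the short or doubtful ones, starting at 785 nm and low power.

If visual calls agree less than about 90% of the time, treat a paired aliquot's fibres with 75% sulfuric acid, using acid-resistant filters and a fume hood. This dissolves cotton and leaves polyester, giving cotton by difference. If you can still choose the laundry, use contrasting colours for the two fabrics, which makes most of the identification a matter of counting by colour.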